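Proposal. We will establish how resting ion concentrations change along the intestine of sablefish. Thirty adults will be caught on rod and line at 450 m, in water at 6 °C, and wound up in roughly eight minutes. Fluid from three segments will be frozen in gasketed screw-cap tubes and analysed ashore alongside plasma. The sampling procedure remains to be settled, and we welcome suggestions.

Review. Many readers would worry about small samples evaporating before analysis, but sealed, frozen tubes take care of that.

The less obvious difficulty is that fetching the animal acts on the very contents to be measured. A body hauled through water may take some in, and if every specimen is hauled alike, they all carry a similar error. Close agreement among them then passes for accuracy.

In your fish, incoming seawater would raise anterior Na⁺, Cl⁻ and osmolality and lower Mg²⁺, while changing the posterior segment less. You would credit the intestine with a steady removal of salt along its length, when the pattern was only minutes old.

Eight minutes on the line is apparently enough to do this, so the procedure should be built around recovery. Move about twenty fish directly into aerated seawater at 6 °C, and dissect ten aboard to show the effects of capture. Sample the held fish on several dates between nine days and seven weeks, each after at least four days without food or handling. Process both groups identically, and call the values resting once they have stabilised and gut osmolality is close to that of plasma.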